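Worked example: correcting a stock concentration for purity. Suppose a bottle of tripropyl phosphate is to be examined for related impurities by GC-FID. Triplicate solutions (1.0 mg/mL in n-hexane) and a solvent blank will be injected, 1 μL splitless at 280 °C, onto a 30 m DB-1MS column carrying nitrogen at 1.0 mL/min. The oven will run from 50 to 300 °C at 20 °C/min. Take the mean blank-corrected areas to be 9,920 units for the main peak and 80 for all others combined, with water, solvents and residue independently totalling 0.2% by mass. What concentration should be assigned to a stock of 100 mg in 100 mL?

An FID responds roughly in proportion to the carbon reaching it, so area fractions approximate mass fractions for closely related compounds. This requires representative transfer from the inlet. Tripropyl phosphate boils at about 250 °C, and a microgram of it, along with similar esters, vaporises readily at 280 °C. Any modest discrimination among impurities totalling 0.8% would barely move the result, and involatile residue is measured separately.

The chromatographic purity is 9,920/10,000 = 99.2%. Allowing for water, solvents and residue gives 0.992 × 0.998 = 0.990, or 99.0% by mass. The 100 mg weighed therefore contains 99.0 mg of tripropyl phosphate, and the stock should be assigned **0.990 mg/mL**.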